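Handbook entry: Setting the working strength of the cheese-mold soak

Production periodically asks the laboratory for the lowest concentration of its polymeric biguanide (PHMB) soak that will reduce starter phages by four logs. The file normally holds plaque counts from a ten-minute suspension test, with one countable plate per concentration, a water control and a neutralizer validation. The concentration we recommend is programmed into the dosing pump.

Do not set the pump from that file alone. PHMB can clump infectious phages, and each clump yields one plaque. In principle, clumps of 100 imitate two logs of kill. Neutralizer validation misses this because its phages never meet active sanitizer.

1. Challenge at least 10⁷ plaque-forming units (PFU) per mL with several strengths, including the label dose, in 1% whey to represent soil. Run three independent trials with water controls. Use several isolates, since relatives can differ by logs.
2. Sample before dosing and at 2, 10, 20 and 30 minutes, because one time cannot reveal a rebound. Immediately dilute 50-fold into validated neutralizer, keeping mixing and holding identical.
3. Plate consecutive tenfold dilutions beyond the first expected blank, because dilution may release clumped phages.
4. Calculate each titer separately, so disagreements stay visible: PFU/mL = plaques × 50 ÷ (mL plated × dilution). Enter a thousandfold dilution as 0.001.
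5. Make the two decisive comparisons. Of N plaques on adjacent, equally plated dilutions, the more dilute should hold about N/11, with standard deviation 0.29√N. Over time, titers should never rise by more than the water control's scatter, since destroyed phages cannot return.
6. If either comparison repeatedly fails, record "not quantifiable, aggregation suspected" and do not approve that strength. Never average the conflict away. Give the highest well-supported titer from ten minutes onward as minimum survival. Anything above one ten-thousandth of the control misses the target.
7. If both pass, record log₁₀(control titer ÷ treated titer) as a reduction in PFU. Stable clumps could still be present, so seek electron microscopy of treated and untreated phage before recommending a strength. Intact clusters suggest aggregation, while empty heads and broken tails show destruction. Unchanged protein gels cannot distinguish these.

The evidence for clumping is limited and qualitative, and no correction factor or dispersal treatment has been validated.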